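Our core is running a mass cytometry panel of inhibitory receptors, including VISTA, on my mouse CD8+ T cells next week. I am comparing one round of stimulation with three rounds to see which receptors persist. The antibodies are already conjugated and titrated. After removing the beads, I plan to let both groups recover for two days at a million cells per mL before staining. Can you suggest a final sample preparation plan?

Make the recovery cultures at least three times as concentrated. At your planned density, expect surface VISTA to disappear within 24 hours, which would look like a consequence of stimulation. Activated cells kept dense hold it for three days or more.

Resuspend both groups equally, allowing at most 1 mL per 3 million live cells, and distribute them into 96-well plates. Stain promptly after harvest. Because that figure comes from just one group's work, confirm it by flow cytometry against an isotype before and after a practice recovery.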